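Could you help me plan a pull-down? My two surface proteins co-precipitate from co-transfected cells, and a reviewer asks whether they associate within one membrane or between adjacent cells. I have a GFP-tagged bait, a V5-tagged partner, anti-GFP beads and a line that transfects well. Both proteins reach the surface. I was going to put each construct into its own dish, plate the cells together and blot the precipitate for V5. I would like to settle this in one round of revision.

The usual approach is to give each population one protein, as you propose, but it assumes that the bait can work alone. If the bait needs partner in its own membrane to capture a neighbour's copy, you could lose the entire signal and wrongly answer "same membrane only". Neither repeats nor crosslinker would replace what is missing, so include bait cells that also express partner.

First, look up where both proteins occur in the tissue, including at low levels. Overlap, or a partner that binds itself, makes this requirement more plausible. Check whether your line makes its own partner.

Next, build an HA-tagged partner. Both HA and V5 should be cytoplasmic and clear of binding motifs. The V5 construct must never go into bait cells. Prepare four co-cultures with comparable bait and V5 levels wherever those are present:

1. Mix bait-only cells with V5 cells.
2. Mix bait-plus-HA-partner cells with V5 cells. This is the essential addition.
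3. Mix HA-partner-only cells with V5 cells to reveal background without bait.
4. Mix bait-plus-HA-partner cells with empty-vector cells to reveal antibody cross-reactivity.

Trypsinize and combine the cells about 24 hours after transfection, then allow 48 hours together. Also grow the two populations of mix 2 apart and pool their lysates, to measure association in the tube.

Precipitate GFP and probe inputs and precipitates for all three tags. Divide V5 by recovered bait. HA cannot answer your reviewer, because it can come from the bait's own cell. A positive must exceed mix 4 and the pooled lysates, with mix 3 clean.

If only mix 2 is positive, that supports an intercellular complex requiring partner in the bait cell. If mix 1 is positive too, added partner is unnecessary. If neither is, write "undetected under these conditions". Evidence for this behaviour is thin and its frequency unknown, and a positive proves neither direct binding nor physiological necessity.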